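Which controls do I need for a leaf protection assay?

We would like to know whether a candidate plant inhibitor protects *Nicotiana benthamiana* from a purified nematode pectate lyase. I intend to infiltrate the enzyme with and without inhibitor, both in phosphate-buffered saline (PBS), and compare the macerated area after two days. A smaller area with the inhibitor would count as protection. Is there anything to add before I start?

First make sure there is damage to prevent. At least one nematode pectate lyase that macerates this plant within hours in acidic buffer does very little in PBS. If yours behaves similarly, even an excellent inhibitor would show almost no benefit.

Find your enzyme's optimum on polygalacturonic acid between pH 3.8 and 10, then dialyze both proteins into a phosphate-free buffer near it. Infiltrate enzyme at 0.3 to 0.5 mg/mL beside buffer alone. Once the enzyme clearly causes the greater damage, compare enzyme, enzyme plus inhibitor, inhibitor alone and buffer alone, all in that buffer.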